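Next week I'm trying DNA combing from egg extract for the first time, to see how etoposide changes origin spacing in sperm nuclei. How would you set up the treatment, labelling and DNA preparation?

I would label early replication with two successive nucleotides and compare vehicle with etoposide added once nuclei have formed, at about 30 minutes and just before replication begins. Use 50 µl reactions of activated extract with energy mix, cycloheximide and about 2,000 sperm per µl. Try 10 and 30 µM etoposide, with DMSO matched below 1%, plus an arm with 5 mM caffeine to test checkpoint dependence. First run a quick rhodamine-dUTP time course to find when replication begins and a dose that only partly inhibits it.

Etoposide added with the sperm can trap topoisomerase II on decondensing chromatin, stunt nuclei and lower chromatin-bound Cdc7, which could alter origin spacing independently of the checkpoint. This may not hold in every extract or at these low doses, so compare nuclear size after addition at 0 and 30 minutes in your pilot.

Add 20 µM digoxigenin-dUTP at the start, then 20 µM biotin-dUTP about 5 to 10 minutes into S phase, and stop 10 to 15 minutes later. The first label cannot be washed out, so origins appear as digoxigenin-only tracks flanked by doubly labelled DNA. Take a second, later sample because treated reactions may lag. A single biotin label is simpler for a first attempt and still gives eye-to-eye distances.

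Stop in ice-cold PBS, pellet nuclei at about 1,000 g for 5 minutes, and embed in low-melting agarose. Digest plugs at 50°C in 1 mg/ml proteinase K, 1% sarkosyl and 0.1 to 0.5 M EDTA overnight, then repeat with fresh solution. Wash extensively in TE, melt at 68°C for 20 minutes in 50 mM MES at pH 5.7, and digest overnight with beta-agarase at 42°C. Pour rather than pipette into the reservoir, and comb onto silanised coverslips at about 300 µm per second, giving roughly 2 kb per µm. Check one with YOYO-1, then bake the rest at 60°C for two hours. Detect with fluorescent streptavidin, anti-digoxigenin and a DNA counterstain.

Measure at least 100 centre-to-centre distances per condition, and repeat with independent extracts. The main trap is that proteinase converts trapped topoisomerase complexes into breaks, and shorter fibres bias spacing downwards. Compare fibres of similar length, and report origins per total DNA length and replicated fraction too. Practise on untreated nuclei this week, aiming for fibres over 200 kb.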